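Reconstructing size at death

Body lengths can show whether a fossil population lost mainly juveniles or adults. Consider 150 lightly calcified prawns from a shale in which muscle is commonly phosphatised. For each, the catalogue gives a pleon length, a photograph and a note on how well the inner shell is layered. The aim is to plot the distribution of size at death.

First remove the moults, which record sizes that animals survived. Layering cannot do this. Although the evidence is limited, prawn moults can keep even their innermost laminae, so the lobster-based criterion cannot identify even probable carcasses.

Plot only individuals containing muscle. Where comparable prawns routinely preserve it, classify well-exposed bodies as moults once ultraviolet inspection and spectra, compared with local muscle and cuticle, confirm its absence. Selective carapace loss adds confidence, given quiet water and rapid burial. Report the remainder separately as indeterminate.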